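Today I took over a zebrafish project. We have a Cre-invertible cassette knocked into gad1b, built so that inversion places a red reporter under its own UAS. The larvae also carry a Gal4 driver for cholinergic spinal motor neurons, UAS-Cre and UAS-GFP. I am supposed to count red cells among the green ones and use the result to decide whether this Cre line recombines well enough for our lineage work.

This count could condemn a good Cre line. A UAS reporter inside an unused gene can stay dark despite Gal4 and recombinase, apparently silenced with its host, and gad1b is a GABAergic marker. The evidence is limited and comes from flies, so I must check it in fish. I will predict few red motor neurons, cross the allele to a pan-neuronal driver with Cre, and test our driver and Cre on a reporter known to label motor neurons. If both work, any darkness belongs to this pairing of locus and cell type.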